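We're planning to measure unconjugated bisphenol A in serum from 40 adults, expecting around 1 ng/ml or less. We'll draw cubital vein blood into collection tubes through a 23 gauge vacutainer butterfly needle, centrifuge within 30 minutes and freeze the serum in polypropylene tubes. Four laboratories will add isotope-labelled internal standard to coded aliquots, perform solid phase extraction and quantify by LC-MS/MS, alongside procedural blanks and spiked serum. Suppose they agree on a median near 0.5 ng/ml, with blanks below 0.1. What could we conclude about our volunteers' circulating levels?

Let's draw the blood's route: vein, butterfly needle, flexible tubing, connector, collection tube, freezer tube and extraction. Now let's mark where the controls enter. The procedural blanks and spikes begin in the laboratory, so they never see the collection set. All four laboratories receive blood that passed through the same hardware, and they would agree just as well on contamination as on circulating BPA.

Could a draw lasting seconds add enough? Butterfly sets can contain polycarbonate fittings, PVC tubing and adhesives, all possible BPA sources, and blood proteins readily pick up surface residue. With roughly 5 ml of serum, 0.5 ng/ml requires only about 2.5 ng. That is well within reach of an unscreened device, however brief the contact.

Next let's estimate what the body should supply. Swallowed BPA is almost entirely conjugated in the gut and liver and is cleared within hours. An ordinary intake of a few micrograms daily should give, roughly, unconjugated concentrations of 0.01 ng/ml or less. Recent skin exposure could raise some individuals, but a median of 0.5 would be surprising. Could conjugates have hydrolysed after collection? Prompt separation and freezing limit that, and ordinary conjugate levels are probably too low to supply the whole signal.

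So we could conclude that the aliquots contain about 0.5 ng/ml, but for circulating BPA that is only an approximate upper bound. Collection contamination is the likeliest source of much of it, with the butterfly the main suspect, although only a test can establish its share. Before recruiting, we should pass BPA-free serum through the complete collection and storage route using our actual lots, since water may extract too little. We should compare this with a screened straight steel needle and tubes, adopt whichever is clean, and include field blanks. Measuring BPA glucuronide would also help, because it should greatly exceed free BPA after real oral exposure.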